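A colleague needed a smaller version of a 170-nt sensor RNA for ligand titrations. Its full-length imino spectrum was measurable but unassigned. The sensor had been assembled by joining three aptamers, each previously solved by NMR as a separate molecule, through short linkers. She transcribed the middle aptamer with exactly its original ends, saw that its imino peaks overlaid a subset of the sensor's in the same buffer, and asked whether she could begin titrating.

Most people would cut at the known domain boundaries and check one overlay, and here that is the right approach.

Such cuts become risky when the boundaries come from prediction or probing of an RNA whose structure is unknown. A cut may then sever a real helix and leave a strand to pair elsewhere, or remove a terminal nucleotide needed for a distant contact. The fold can vanish and return as the fragment shrinks. That situation calls for a 10-nt deletion series, asymmetric cuts beyond the failures, and a final scan in single nucleotides.

This sensor, however, was built from parts already shown to fold alone. Her fragment is the very molecule whose structure was solved, so neither end is a guess. The overlay supports its having the same pairing inside the sensor, and a boundary search would answer no open question.

She should compare her spectrum with the existing aptamer assignments, allowing for any difference in buffer or temperature, record a ligand-free reference, and start the titration as planned.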